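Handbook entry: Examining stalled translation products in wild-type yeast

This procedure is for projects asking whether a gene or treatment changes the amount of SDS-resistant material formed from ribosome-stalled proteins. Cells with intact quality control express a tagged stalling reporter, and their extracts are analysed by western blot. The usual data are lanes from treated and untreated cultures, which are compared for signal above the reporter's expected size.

Signal above the monomer arises when Rqc2 adds alanine-threonine (CAT) tails to stalled chains, which may then aggregate. Ltn1 normally ubiquitylates these chains for destruction, so removing lysines favours tailing. That alone does not ensure visible aggregates. Lysine-free GFP accumulates poorly and, stalled at rare arginine codons, can look aggregate-free in plain extracts.

1. Choose HA-tagged Protein A ZZ, because the carrier must stay abundant without lysines. This is the key decision. Change each lysine to arginine with yeast-preferred codons, which avoid additional stalls. Leave none in the tag or junctions.
2. Add a self-cleaving hammerhead ribozyme and in-frame GFP, with no stop between. Ribosomes halt at the cut, where there is no poly(A) to supply lysines.
3. Prepare four constructs, with or without lysines and with or without a stop ahead of the ribozyme, to separate substitution effects from stalling.
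4. Run the stop controls first. Their carrier-sized bands should match roughly. A much fainter lysine-free band warns against that carrier.
5. Centrifuge lysates at about 1,000 g for five minutes, since 16,000 g pellets aggregates. Boil in SDS and blot everything, including the stack.
6. Record two smears separately, because tailing does not establish aggregation. Tails run just above the monomer position and aggregates far higher. Expect little sharp monomer, and little of the lysine-containing stalled chain. A discrete full-length fusion reflects uncleaved mRNA.
7. Delete RQC2 to verify the mechanism. Both smears should disappear.
8. Establish aggregates in untreated cells before trying to reduce them. If only tails appear, try proteasome inhibition with immunoprecipitation, although this disturbs proteostasis. Do not expect inhibition alone to make a lysine-containing reporter aggregate.

Support for this design is qualitative. Misfolding of lysine-free GFP is unproven, and the roles of carrier and stall trigger have not been separated, so pilot any alteration. Where LTN1 can be deleted, ordinary reporters will do.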